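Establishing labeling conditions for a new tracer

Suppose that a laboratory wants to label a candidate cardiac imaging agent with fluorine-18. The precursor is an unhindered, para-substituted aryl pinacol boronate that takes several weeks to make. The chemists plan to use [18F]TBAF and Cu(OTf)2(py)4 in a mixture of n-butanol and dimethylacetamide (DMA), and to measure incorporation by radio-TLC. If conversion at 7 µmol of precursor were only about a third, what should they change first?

Most chemists would put more boronate in the vial. That consumes the scarcest ingredient, and a change in the order of addition may do more. With the para boronate precursor of [18F]PPY1, stirring the copper complex and fluoride together beforehand raises conversion about twofold at 7 µmol. Increasing the charge to 12 µmol without this step is less effective. Whether another scaffold gains as much has to be checked, but the same procedure is the place to start.

1. Prepare two solutions, one of 7 µmol of boronate in 300 µL of DMA and the other of equimolar Cu(OTf)2(py)4 (4.9 mg) in 100 µL of DMA.
2. Dry the fluoride in the presence of 0.75 µmol of tetrabutylammonium bicarbonate, and take it up in 200 µL of n-butanol.
3. Introduce the copper solution alone, and stir at room temperature for 5 minutes. The boronate must stay out for this whole interval.
4. Introduce the boronate, and stir the mixture for 10 minutes at 110 °C.
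5. Cool, quench with 1 mL of water, and determine conversion by radio-TLC.

These volumes give one part n-butanol to two parts DMA. The proportion should be preserved, since the [18F]PPY1 reaction retains only about a quarter of its conversion without the alcohol. The position of the boronate also matters. The ortho isomer of that precursor reaches only around 10% even with the preliminary stir.

For the cardiac candidate, confirm the benefit with duplicate reactions at 7 µmol against controls that omit the 5-minute stir. Use the same fluoride batch, stock solutions, volumes and heating throughout, so that a difference can be assigned to that step. The laboratory should adopt the copper-first sequence as its starting method and run this check before committing any extra precursor.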